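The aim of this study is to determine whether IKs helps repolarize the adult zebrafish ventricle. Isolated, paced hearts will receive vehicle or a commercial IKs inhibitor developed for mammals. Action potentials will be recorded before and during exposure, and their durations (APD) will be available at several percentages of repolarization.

Prolongation alone will not count as evidence of IKs, because an inhibitor such as JNJ303 can lengthen zebrafish action potentials while barely blocking the fish channel.

Against time-matched controls, we will test whether APD80 − APD25 increases, since IKs block should slow late repolarization. We will also test whether prolongation grows during sustained IKr block (10 µM E4031, stable after 30 minutes), which increases reliance on IKs. Attribution will require both findings and confirmed block of zebrafish channels. A purely early delay will be reported as suggesting another target, although small late effects could go undetected.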